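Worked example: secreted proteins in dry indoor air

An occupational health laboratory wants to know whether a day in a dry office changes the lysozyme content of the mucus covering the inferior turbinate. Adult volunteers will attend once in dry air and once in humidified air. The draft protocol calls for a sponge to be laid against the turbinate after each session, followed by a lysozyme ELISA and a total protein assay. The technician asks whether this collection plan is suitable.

A ratio of target to total protein describes whichever secretions the collector actually took up. This causes trouble when the intended source is olfactory mucosa, which lies in patches deep in a narrow cleft. A sponge placed there probably gathers mostly respiratory mucus, and a small head-down saline lavage is the better default for Bowman's gland products.

Here the intended source is the inferior turbinate. It is covered by respiratory mucosa and is easy to reach, so the mucus a sponge absorbs is the material the laboratory wants. The plan is suitable, and it has the advantage of providing undiluted fluid. Proceed as follows.

1. Schedule both visits for the same time of day, and randomize the order of the dry and humidified sessions.
2. Lay a sponge gently against the inferior turbinate. Use the same side, sponge material and sponge size at both visits.
3. Leave it for a fixed time, such as ten minutes, and withdraw it. Record any visible blood, since plasma adds protein.
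4. Centrifuge the sponge in the cold to recover the fluid. Divide the fluid into aliquots, freeze them promptly, and keep them at −80°C.
5. Run a dilution series to find the working range of each assay. Pass a lysozyme standard through an unused sponge to check recovery.
6. Measure lysozyme and total protein, keeping each volunteer's two samples on the same plate.
7. Divide lysozyme in µg/mL by total protein in mg/mL to obtain ng per µg of protein, and compare the sessions within each person.

Report the two concentrations alongside their ratio. Water loss alone would raise both concentrations together, whereas a changed ratio would indicate a change in the protein composition of the mucus.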